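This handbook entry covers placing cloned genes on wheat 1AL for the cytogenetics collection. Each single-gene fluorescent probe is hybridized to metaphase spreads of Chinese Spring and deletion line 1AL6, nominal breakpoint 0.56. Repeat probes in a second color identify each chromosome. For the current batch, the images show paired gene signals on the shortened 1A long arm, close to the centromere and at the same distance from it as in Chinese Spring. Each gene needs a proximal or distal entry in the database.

1. Note what was measured. A PCR band from 1AL6 is ambiguous because the line retains some distal sequences and PCR cannot show where they sit. These images locate the signal on the shortened arm itself, so that ambiguity does not arise.
2. Confirm chromosome identity from the repeat pattern as usual, because related copies on 1B and 1D may also hybridize.
3. Measure the distance from the centromere in several spreads, because condensation varies.
4. Enter these genes as proximal. Their matching position on intact 1A supports the call, and no further deletion lines are needed.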